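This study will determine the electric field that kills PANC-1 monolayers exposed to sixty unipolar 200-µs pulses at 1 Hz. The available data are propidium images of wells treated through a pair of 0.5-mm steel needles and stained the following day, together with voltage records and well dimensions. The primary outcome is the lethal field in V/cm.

Existing images will be excluded because cathode bubbles may have distorted the field, and overnight detachment and repopulation can shrink lesions, inflating thresholds. We will repeat exposures with a 1.2-mm cathode and 0.5-mm anode, staining at 3 hours. The outcome will be the voltage multiplied by the simulated field per volt at the anode's lesion border, measured perpendicular to the line joining the needles. Because experience elsewhere is mixed, we will check that our strongest train is bubble-free and that, in separate wells stained over 24 hours, lesions peak near 3 hours once cells have resealed.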